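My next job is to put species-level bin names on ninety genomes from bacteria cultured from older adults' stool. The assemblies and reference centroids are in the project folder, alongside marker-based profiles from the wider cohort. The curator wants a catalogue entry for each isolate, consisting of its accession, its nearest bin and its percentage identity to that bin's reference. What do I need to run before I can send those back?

Most people would start with FastANI against the centroids, and I see no reason to depart from that. If I were fetching abundances from the cohort profiles, I would first profile simulated isolate reads, because a marker-based tool can file a gut genome under a different bin. But the curator's three fields only classify genomes, and none depends on the profiler's names. I'll accept each best hit exceeding 94% identity and 30% alignment, flag the rest as unassigned, and send the entries with those labels.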